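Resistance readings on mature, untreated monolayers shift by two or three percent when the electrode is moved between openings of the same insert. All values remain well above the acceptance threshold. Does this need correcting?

No, a shift of two or three percent between openings is normal and needs no correction. With chopstick electrodes, the current doesn't cross the membrane evenly, so small changes in position, depth and angle alter the reading. Your monolayers are comfortably above the threshold, so it won't change which ones you accept.

For routine checks, one reading per insert is enough, taken at the same opening with the electrode upright and at the same depth. If you're following small treatment effects, read all three openings and average them, counting that as one value for the insert. Whichever you choose, do the same throughout the experiment, subtract a cell-free insert measured the same way, and multiply by the membrane area.

Temperature usually matters more than position, because resistance rises as the plate cools. Either read promptly on a warming plate or allow a consistent 15 to 20 minutes at room temperature in suitably buffered medium, and keep the volumes the same. Comparing each insert with its own baseline, alongside untreated controls, takes care of most remaining variation.

I'd only investigate if the differences grew to around ten percent or more, or the reading wouldn't settle with the electrode held still. Cleaning the electrode and checking that both tips are submerged would be the first steps then. As things stand, go ahead with your experiment.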